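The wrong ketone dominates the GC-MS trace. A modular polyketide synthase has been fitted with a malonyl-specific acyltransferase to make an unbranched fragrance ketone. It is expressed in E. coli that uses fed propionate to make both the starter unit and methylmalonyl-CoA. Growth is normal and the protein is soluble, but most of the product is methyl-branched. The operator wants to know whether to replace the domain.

This pattern can arise when propionate floods the cell with methylmalonyl-CoA while fatty acid synthesis drains the small malonyl-CoA pool. Even a selective domain then incorporates mostly the wrong extender, so replacing it may solve nothing.

Express the malonate importer MatC and the ligase MatB, and add 20 mM neutralized sodium malonate at induction, keeping the propionate. The ratio can shift a hundredfold or more, though domains vary. Check that unbranched ketone titre exceeds that of controls lacking the genes or malonate. If little changes, confirm by LC-MS that malonyl-CoA rose before replacing anything.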